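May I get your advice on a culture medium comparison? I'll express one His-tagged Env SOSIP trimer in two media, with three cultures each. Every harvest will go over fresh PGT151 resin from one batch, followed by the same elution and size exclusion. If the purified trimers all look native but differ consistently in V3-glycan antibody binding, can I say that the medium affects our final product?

Yes. Purification confounds this sort of comparison when samples come from different antibody columns, which can shift distant Env epitopes without changing the trimer's appearance. All six of yours will pass through the same resin and procedure, so there is no column difference to explain a gap.

Go ahead with your usual tag-capture ELISA, loading equally, titrating in replicate and treating each culture as an independent sample. If the difference between media clearly exceeds the variation among cultures, conclude that the medium changes that antibody's binding to your PGT151-purified product.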